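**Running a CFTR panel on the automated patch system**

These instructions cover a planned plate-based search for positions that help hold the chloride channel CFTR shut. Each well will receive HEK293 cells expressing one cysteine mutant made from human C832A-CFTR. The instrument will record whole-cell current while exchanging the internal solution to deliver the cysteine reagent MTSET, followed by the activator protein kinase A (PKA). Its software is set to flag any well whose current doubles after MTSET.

The twofold threshold is the setting to question. In inside-out HeLa patches, C832A-CFTR with no added cysteine already gives two to three times as much current after MTSET. Whether whole HEK293 cells behave that way remains open, but if they do, the software could flag nearly the entire panel.

1. **Run the parent, C832A-CFTR, before any mutants.** Findings are not uniform across labs, so you need a value from this instrument. Deliver 50 µM MTSET or vehicle internally, before PKA in some wells and after it in others, and then wash out.
2. **Include 1 mM ATP in all internal solutions and subtract leak.** Currents are very small before PKA, so leak badly distorts their ratios.
3. **Put parent wells on each mutant plate.** They must receive identical solutions and timing to serve as a reference.
4. **Collect over three minutes of baseline without PKA.** This supplies the ATP-only current.
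5. **Deliver MTSET until the trace is flat.** Begin at 50 µM, which saturates the parent's response after PKA in HeLa patches.
6. **Exchange back to reagent-free ATP solution.** This shows whether the change lasts, although persistence does not locate it at the new cysteine.
7. **Deliver 75 nM PKA and record the plateau.** This gives each cell an activated reference current.
8. **Export two ratios.** Express current after MTSET as a multiple of the baseline and as a fraction of the PKA plateau. The second avoids relying solely on a tiny denominator.
9. **Reset the hit rule from the parent data.** This step matters most. If the parent responds no more to MTSET than to vehicle, a doubling may be site-specific. Otherwise, its response becomes the benchmark. In both cases, advance only mutants that clearly differ from the parent wells on their plate.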